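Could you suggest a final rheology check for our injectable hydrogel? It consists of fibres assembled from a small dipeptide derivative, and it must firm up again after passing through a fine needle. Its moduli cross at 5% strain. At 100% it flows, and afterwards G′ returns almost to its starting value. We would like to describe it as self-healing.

Test it up to about 700% first. Injection deforms it far beyond 100%, and G″ exceeding G′ does not prove that the network was destroyed. Fibrous gels can rebound after mild yielding yet lose most of their stiffness after severe shear.

Load separate fresh samples for 100% and 700%. Measure baseline G′ at a linear strain, then run three cycles of 10 minutes breaking and 50 minutes at that linear strain. Report 100 × recovered G′ / initial baseline for both, and base your claim on the severe result. Confirm any poor recovery with roughened plates.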